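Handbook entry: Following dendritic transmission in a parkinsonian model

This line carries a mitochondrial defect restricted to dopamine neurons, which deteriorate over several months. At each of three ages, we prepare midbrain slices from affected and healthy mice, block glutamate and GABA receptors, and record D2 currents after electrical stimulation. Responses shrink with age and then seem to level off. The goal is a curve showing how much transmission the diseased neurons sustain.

1. Schedule α2 pharmacology for both groups at every age. Stimulated norepinephrine axons also produce D2 current. As dopamine neurons fail, this normally minor input may become half the signal and could mimic a plateau. Its stability during disease is uncertain, so never borrow a correction from another age.
2. Evoke one response per minute in one cell per slice, and average three consistent peaks to establish the starting size.
3. Add the agonist UK14,304 at 1 µM to curb release from those axons. After about eight minutes, average three steady peaks.
4. Exchange it for 1 µM idazoxan for about eight minutes. A rebound shows that a fading cell does not explain the drop.
5. Plot 100 × affected mean / age-matched healthy mean, using per-mouse amplitudes in UK14,304. Overlay the untreated curve to show the correction.
6. Compare the current lost in each group, because unaffected axons should contribute similar amounts.
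7. Separately measure responses to 1 and 10 µM dopamine per unit capacitance, since sick neurons may also sense dopamine poorly.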